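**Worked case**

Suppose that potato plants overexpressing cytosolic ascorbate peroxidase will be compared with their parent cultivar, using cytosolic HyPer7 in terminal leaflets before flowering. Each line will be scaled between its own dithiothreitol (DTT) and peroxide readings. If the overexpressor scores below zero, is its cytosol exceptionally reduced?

The modification under test can also reach the calibration, and a displaced reference imitates a real effect. In chlorine mass spectrometry, phosphorus lowers the reference ions more than the chlorine signal, so corrected values run high.

Here a negative score means only that DTT-treated leaflets read above resting ones. An elevated zero would overstate the enzyme's benefit.

In peroxidase-expressing Nicotiana benthamiana, DTT can oxidise plasmodesmal HyPer7, probably by provoking peroxide production. Suspect the same in potato, and compare 10 mM DTT with mock at three minutes in both lines. Reject it wherever the ratio fails to fall. Use the overexpressor without DTT as the floor if it reproducibly reads lowest, take the peroxide maximum from the parent, and judge the enzyme's effect from raw ratios.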